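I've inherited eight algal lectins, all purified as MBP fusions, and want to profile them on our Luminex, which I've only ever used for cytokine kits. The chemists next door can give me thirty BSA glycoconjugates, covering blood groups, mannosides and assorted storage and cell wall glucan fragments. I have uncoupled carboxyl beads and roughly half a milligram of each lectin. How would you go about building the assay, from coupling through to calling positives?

I'd put each glycoconjugate on its own bead region and test one lectin per well, detecting MBP. The catch is that MBP binds starch-type glucans itself. Compete it with maltotriose, which binds more tightly than maltose.

- Couple about 5 µg conjugate per million beads using EDC/sulfo-NHS, then MES at pH 5 to 6. Include BSA and linker controls, and verify with biotinylated ConA and other known lectins.
- Incubate 1,000 beads per region with 0.01 to 30 µg/mL lectin for an hour in TBS with 1% BSA, 0.05% Tween, 1 mM calcium and 10 mM maltotriose.
- Keeping 1 mM maltotriose throughout, wash, add biotinylated anti-MBP (1 µg/mL), wash, then add streptavidin-PE (4 µg/mL). Read at least 50 beads per region.

Check that blocking works on beads using MBP alone, with and without maltotriose. Call positives when duplicates titrate and exceed both control beads and blocked MBP threefold. Confirm by sugar competition, and retest starch-type glucans with tag-free, biotinylated lectin, since maltotriose can also mask real binding.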